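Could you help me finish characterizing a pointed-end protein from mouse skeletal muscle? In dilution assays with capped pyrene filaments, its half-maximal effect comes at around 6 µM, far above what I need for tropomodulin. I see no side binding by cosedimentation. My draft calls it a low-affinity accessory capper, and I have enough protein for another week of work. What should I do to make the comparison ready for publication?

Hold off on "low-affinity" until you have measured elongation. A capper can block addition at a hundredth or less of the concentration that slows loss, so yours could rival tropomodulin. Excluding side binding does not make 6 µM a dissociation constant.

1. Spend most of your week on growth. Incubate seeds (0.8 µM F-actin with 8 nM capping protein) with your protein. Add 2 µM monomeric actin, 8% pyrene-labeled, in polymerization buffer, and fit the initial slope.

2. Start at a few nanomolar and work up to micromolar until you bracket the midpoint. Doses clustered around 6 µM might all be saturating.

3. Collect matching depolymerization curves. Polymerize 10 µM actin, 20% labeled, with 0.1 µM capping protein. Incubate with your protein, dilute below the pointed-end critical concentration of about 0.6 µM, and fit a single exponential.

4. Titrate tropomodulin in both assays. Divide each rate by that assay's control lacking a pointed-end capper, and fit r = 1 − A·c/(K + c). Here r is relative rate, c is concentration, A is maximal fractional inhibition, and K is the midpoint.

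5. Check other explanations. Tens of nanomolar protein cannot sequester much of 2 µM actin, but test monomer binding by sedimentation velocity and confirm unchanged barbed-end growth by single-filament microscopy. Look for nucleation at high doses, since new barbed ends could hide inhibition.

6. To explore an accessory role, repeat the depolymerization titration with fixed, partly inhibitory tropomodulin, noting the isoform. A lower midpoint suggests cooperation, while added protection alone suggests coexistence.

Report the growth midpoint as an apparent dissociation constant and the loss midpoint as a half-maximal inhibitory concentration. If only the first is low, describe a potent growth blocker that protects weakly against loss. The precedent is one family in vitro, so yours may prove weak at both, and true affinity requires direct binding measurements.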